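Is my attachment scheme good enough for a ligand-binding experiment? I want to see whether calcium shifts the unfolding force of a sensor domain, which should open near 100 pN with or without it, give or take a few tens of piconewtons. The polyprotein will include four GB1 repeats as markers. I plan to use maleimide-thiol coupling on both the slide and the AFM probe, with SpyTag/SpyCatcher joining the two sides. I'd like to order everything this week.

Yes, it is. The time to reconsider that scheme is when you need the very highest forces. People pulling polyproteins on maleimide-thiol anchors find that SpyTag/SpyCatcher gives a lower maximum detachment force than the strong reversible Fgβ/SdrG handle, which gets above 2 nN. For a domain that held out into the nanonewton range, I would tell you to use the reversible one.

What settles your case is the figure of 100 pN. Covalent tethers survive long enough to unfold GB1 markers at around 200 pN, so a sensor domain that yields at roughly half that force is comfortably within reach, even with the shift you expect. How much further the tether could have gone has no bearing on your result.

Keep the traces that show a single tether and four marker steps of about 18 nm. Use the same retraction speed and comparable loading rates with and without calcium, since faster loading raises the forces, and then compare the two unfolding distributions. Go ahead and order the SpyTag/SpyCatcher reagents.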